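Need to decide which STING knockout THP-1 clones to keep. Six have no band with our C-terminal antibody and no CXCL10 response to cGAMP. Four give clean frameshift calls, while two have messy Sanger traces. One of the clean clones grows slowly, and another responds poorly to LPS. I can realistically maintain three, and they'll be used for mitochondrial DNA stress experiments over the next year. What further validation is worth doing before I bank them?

I'd provisionally keep the two clean clones that grow and respond to LPS normally, and try to resolve the two messy ones for your third. Mixed traces often just mean different indels on each allele. Slow growth and weak LPS responses are more worrying, since either could confound mitochondrial stress experiments.

Before choosing, I'd do the following alongside parental cells:

- Sequence amplicons from those four candidates, or try ICE or TIDE on the existing traces first. Reject wild-type or in-frame alleles. A single clean allele can hide a large deletion, which copy-number PCR would reveal.
- Treat with 1 µM diABZI for two to four hours and measure phospho-IRF3 and IFNB1, which tests for residual function independently of cGAMP uptake. An N-terminal antibody is mainly useful if your guide cuts late enough to leave a truncated protein.
- Confirm responses to transfected poly(I:C) and IFN-β, and blot for cGAS. Stressed mitochondria also release RNA, so a defect in RNA sensing could masquerade as STING dependence.
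- Compare mtDNA copy number, membrane potential by TMRE, and PMA differentiation if you use it, since these can vary between clones.
- Test for mycoplasma and confirm identity by STR profiling.

If neither messy clone passes, two good clones plus a knockout pool made with an independent guide will serve you better than an abnormal third. Re-expressing STING at near-endogenous levels is the best check of your eventual phenotype, but needn't delay banking.

Freeze a few vials of all six now. Then bank about ten of each finalist with matched parental cells, and thaw afresh every six to eight weeks to limit drift.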